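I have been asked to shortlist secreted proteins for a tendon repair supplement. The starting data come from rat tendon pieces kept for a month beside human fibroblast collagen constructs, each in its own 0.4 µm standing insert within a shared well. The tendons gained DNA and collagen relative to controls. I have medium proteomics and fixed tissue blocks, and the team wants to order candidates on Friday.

I should test those tendons for human cells before ranking anything. Within a month, fibroblasts can reach the other insert and deposit matrix, so the gains might be imported material that no supplement would reproduce. Other groups' experience is mixed and the evidence is thin, so our own blocks need checking. I'll stain sections, including their surfaces, for a human nuclear antigen, alongside constructs and unexposed tendon. Then I'll recalculate the gains without positive wells. Since processing may have stripped surface cells, I'll also request a filtered conditioned medium test before we buy proteins.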